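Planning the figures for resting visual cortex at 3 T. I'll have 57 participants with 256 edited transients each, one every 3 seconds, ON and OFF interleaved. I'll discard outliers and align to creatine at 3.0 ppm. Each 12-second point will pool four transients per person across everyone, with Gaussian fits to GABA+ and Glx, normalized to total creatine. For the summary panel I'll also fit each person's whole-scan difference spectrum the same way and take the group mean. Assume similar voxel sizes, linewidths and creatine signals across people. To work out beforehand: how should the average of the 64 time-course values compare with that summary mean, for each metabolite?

We can start by counting what goes into each fit. Four transients per person sounds too noisy, but we fit only after pooling, so each point contains 4 × 57 = 228 transients, against 256 in an individual's whole scan. The signal-to-noise ratio is therefore about the square root of 228/256, or 94% of an ordinary individual spectrum. Any noise-dependent fitting bias should be nearly the same in both analyses, and modest outlier rejection won't change that.

Now we ask what else differs. Both routes use the same data, and averaging and subtraction are linear, but fitting and division are not. Pooling effectively weights people by their creatine signal, whereas the summary weights them equally. With similar creatine signals that hardly matters: even 10% spreads in both creatine and the metabolite ratio would shift the mean by at most roughly 1%.

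Pooling different heads could also broaden the peaks, so that Gaussian mismatch would not cancel exactly, especially for the Glx doublet. However, we have aligned the spectra and assumed similar linewidths. With consistent phasing, the remaining broadening should be small and largely preserve area. Co-edited macromolecules and average editing efficiency enter both routes alike.

So, for both GABA+ and Glx, we expect the average of the 64 values to match the summary mean closely, probably within a few percent, with no substantial offset in a predictable direction. Individual points will scatter around that level, and we can plot both panels on the same scale.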